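When does a weak signal describe the delivery rather than the sample? Calcium dye injected under a mouse kidney's capsule labels proximal tubules but hardly marks collecting ducts, probably because it cannot get there. The ducts look unresponsive, and the advice is to deliver dye locally by micropipette.

Likewise, a reagent aimed at the inner face of a membrane transporter can seem to inhibit it only partly, even when plenty is added. Too little crosses the membrane, and opening the cells with enough detergent reveals the full effect. In both cases, I would be mistaking "unreached" for "unaffected".

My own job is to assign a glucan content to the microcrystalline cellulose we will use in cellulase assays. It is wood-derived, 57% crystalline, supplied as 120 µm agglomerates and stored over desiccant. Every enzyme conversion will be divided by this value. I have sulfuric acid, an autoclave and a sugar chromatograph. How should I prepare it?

Here too, something applied outside has to work within, and whatever it misses goes uncounted. Acid is my dye, and tightly packed cellulose is probably my membrane. Glucan would read low, flattering every enzyme conversion. I cannot pipette into a granule, so opening it is the better model.

Some coarse grades, including Emcocel HD90, remain partly undissolved after the customary hour in 72% acid, although products of nearly equal crystallinity dissolve. I will ball-mill and dry mine, then swell triplicate 5 mg portions in 50 µL of 72% acid for four hours at room temperature. After adding 1.45 mL of water, I will autoclave for an hour at 121 °C with recovery standards. The evidence is thin, so I will run one-hour swells too, looking for more glucose at four hours with steady xylose and mannose. Even then, 6–7% of the weighed mass may be missing, and I will report that gap.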